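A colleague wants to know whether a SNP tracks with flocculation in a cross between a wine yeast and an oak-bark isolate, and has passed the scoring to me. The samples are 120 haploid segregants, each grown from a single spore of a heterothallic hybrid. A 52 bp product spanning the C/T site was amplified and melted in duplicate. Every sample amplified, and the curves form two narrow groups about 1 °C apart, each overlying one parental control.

These parents are unrelated, so they could well differ at bases near the target. Would that matter? It matters in a heterozygote, where two alleles amplify in the same tube. A mismatch beneath a primer, including its 5' end, can hold one back until the curve resembles the other allele's homozygote. Several heterozygote shapes would be my cue to sequence the primer sites.

But these segregants are haploid. Each reaction contains one allele, so there is no ratio to skew and no second allele to hide. A primer mismatch might delay amplification, yet the finished product would carry the primer's sequence at that position and still report the target base. Nothing failed to amplify, so I am not selectively losing one parent's allele either.

The ordinary reading stands. I'll confirm that duplicates agree and give each segregant the allele of the parental curve it overlies. Then I'll tabulate allele against flocculation, test the association with Fisher's exact test and send my colleague the calls with the result.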